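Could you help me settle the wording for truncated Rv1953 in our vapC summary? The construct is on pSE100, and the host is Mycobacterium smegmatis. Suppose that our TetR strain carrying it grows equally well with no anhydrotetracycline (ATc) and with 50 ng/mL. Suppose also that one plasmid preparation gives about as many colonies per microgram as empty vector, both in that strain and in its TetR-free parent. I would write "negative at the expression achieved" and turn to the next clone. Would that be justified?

Yes, those readings would support exactly that entry.

The time to withhold a negative call is when ATc induction is the only evidence. With this plasmid and host, induction overlooks Rv3320c, although the same gene reduces colony yield by at least a factor of a thousand on transformation into repressor-free cells. Healthy growth on inducer therefore cannot settle the question by itself.

Your case includes the deciding fact: the construct would transform the TetR-free parent about as well as empty vector does. Its relative yield would be close to 1, whereas an inhibitor's should be around 0.001 or less. The normal yield in the TetR strain would also show that the DNA is sound. With both assays negative, you would need no further experiment to make this call.

Keep your phrase whole, since shortening it to "non-toxic" would claim something about protein levels you may never have reached. Put the ATc dose and relative yield beside truncated Rv1953, record it as negative at the expression achieved, and start on the next clone.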